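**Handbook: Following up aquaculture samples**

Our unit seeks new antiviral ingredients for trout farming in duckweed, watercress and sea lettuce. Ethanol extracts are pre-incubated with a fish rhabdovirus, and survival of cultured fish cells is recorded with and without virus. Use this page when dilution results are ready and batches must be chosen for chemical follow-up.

These are green tissues tested against an enveloped virus, so trace pheophorbide A from chlorophyll could explain even the best score, despite dark incubation.

1. Quantify it by HPLC against a standard, because presence alone distinguishes little.
2. Run a pure-pigment curve in this assay, because evidence across laboratories is mixed and needs checking here.
3. Read predicted protection at dose × pigment mass fraction, diluting if it nears 100%, because saturation conceals other actives.
4. Favor strongly protective, non-toxic batches that beat prediction beyond uncertainty, because their activity remains partly unexplained.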